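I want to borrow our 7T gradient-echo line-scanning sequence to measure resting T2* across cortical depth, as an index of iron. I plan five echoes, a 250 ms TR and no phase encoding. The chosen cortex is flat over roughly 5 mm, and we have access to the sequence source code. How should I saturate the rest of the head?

Best answer: You need both wide coverage and an abrupt cutoff, and these compete within one pulse, because its edges widen along with its band. Any tissue spared at those edges will join your decay curves. Stray CSF, for example, would lengthen the apparent T2* and suggest too little iron.

Ordinary vendor slabs can leave much more than their gap unsuppressed. Depending on the system, a 7–9 mm line takes anything from a +4 mm gap to overlap. You can find your limit with phase-encoded images, stepping down from +5 mm and overlapping only while enough centre signal remains, but squeezing will starve your late echoes.

Since you can program pulses, divide the job. Put two sharp 15 mm SLR bands, with a time-bandwidth product of 19, 3 mm apart, and add two 120 mm bands farther out. This can give about 4 mm. Verify it on a phase-encoded image every session.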